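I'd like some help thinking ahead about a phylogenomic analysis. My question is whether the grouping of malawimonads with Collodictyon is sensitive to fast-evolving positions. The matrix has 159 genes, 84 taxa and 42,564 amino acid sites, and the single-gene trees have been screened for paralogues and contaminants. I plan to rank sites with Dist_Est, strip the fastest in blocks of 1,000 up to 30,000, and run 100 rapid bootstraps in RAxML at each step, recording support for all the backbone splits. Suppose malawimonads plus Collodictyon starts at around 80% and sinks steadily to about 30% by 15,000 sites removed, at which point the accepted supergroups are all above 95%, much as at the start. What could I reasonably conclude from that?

Fast-evolving sites accumulate repeated substitutions, so they are the positions most prone to convergence and poor model fit at great depth. Removing them progressively shows how much each split depends on them, although it also discards some real signal.

Could the decline simply mean that you have run out of information? If so, support should be eroding across the deep tree. At that step you still have 27,564 sites, and the accepted supergroups remain above 95%, so general exhaustion is a poor explanation. A steady fall from 80% to 30% is also far larger than the sampling noise from 100 bootstraps, which is roughly four to five percentage points.

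You can reasonably conclude that support for malawimonads plus Collodictyon is sensitive to fast-evolving positions and largely depends on them in this matrix and model. That is consistent with an artefact such as long-branch attraction, though it does not prove the relationship false. Report the grouping as not robust, and plot its decline alongside the other backbone splits, noting whether an alternative placement gains support.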